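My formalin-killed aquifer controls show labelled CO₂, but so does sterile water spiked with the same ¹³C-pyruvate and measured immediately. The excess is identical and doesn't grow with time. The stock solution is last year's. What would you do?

I would replace the stock, which almost certainly contains labelled CO₂ or bicarbonate. Pyruvate degrades in solution, and decarboxylation releases labelled CO₂ if the carboxyl carbon carries the label. An immediate, identical and constant excess in both controls fits carry-in with the spike, and indicates that your formalin is working.

Make the new solution from dry sodium pyruvate on the day, filter-sterilise it rather than autoclaving, and repeat the sterile water test before using any aquifer material. If you need to store it, freeze single-use aliquots, ideally at −80 °C. If the fresh solution also has a high blank, try a new lot.

Should the old stock be all you have, bring it to about pH 3 with HCl, sparge with nitrogen for 15 to 30 minutes, and readjust to about pH 6 with low-carbonate NaOH. That removes the CO₂ but leaves other breakdown products, such as acetate, so assay the pyruvate before relying on it.

Your existing data are probably usable. Subtract the killed-control excess from the live samples as an amount of ¹³C, rather than as a delta value, and carry its uncertainty through. A constant offset won't alter time-course slopes, although the percentage respired depends on how much pyruvate was really there. I would only rerun if the live signal is close to the blank's scatter or the stock has degraded substantially.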